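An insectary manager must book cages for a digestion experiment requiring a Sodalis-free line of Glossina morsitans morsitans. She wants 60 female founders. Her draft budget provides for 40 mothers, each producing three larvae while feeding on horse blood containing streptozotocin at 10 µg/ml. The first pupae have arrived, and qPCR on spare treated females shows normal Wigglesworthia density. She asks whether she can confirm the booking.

Pupal totals accumulate slowly because a tsetse mother deposits just one larva per gonotrophic cycle, and each new cycle requires working ovaries.

Question 1. How many daughters should the manager expect?

She should expect about 20 at best. At 2.5–20 µg/ml, streptozotocin causes ovarian atrophy and ends deposition after cycle one. Forty mothers therefore give at most 40 pupae, about half of them female.

Question 2. Why are her early observations no reassurance?

The first birth can precede sterility, and Wigglesworthia remains abundant while the ovaries fail. The drug probably harms the fly directly, although the mechanism is unknown.

Question 3. What should she do before booking?

She should save the existing pupae and start fresh females on 0.5 µg/ml in every meal from emergence, which preserves fecundity while yielding cleared offspring. Since this dose has little testing across colonies, she should compare births with untreated controls through at least two cycles and screen offspring by qPCR and culture. Dividing 60 by the measured number of cleared daughters per starting mother gives the mothers needed.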